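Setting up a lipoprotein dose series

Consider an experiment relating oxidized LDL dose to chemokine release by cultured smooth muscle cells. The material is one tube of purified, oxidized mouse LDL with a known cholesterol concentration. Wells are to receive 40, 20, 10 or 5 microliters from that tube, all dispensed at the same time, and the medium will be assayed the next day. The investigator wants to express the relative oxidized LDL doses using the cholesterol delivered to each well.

The amount of oxidized LDL in a sample depends on the amount of LDL and on its oxidation per particle. Cholesterol becomes a misleading guide when the samples being compared differ in the second quantity. This arises in wild-type C57BL/6 mice treated with the secretion inhibitor 4APP. Their LDL/VLDL cholesterol is halved, but their isolated LDL is almost twice as oxidized per unit of protein, which suggests a nearly constant total.

In the present experiment, every dose comes from one preparation at one time. Oxidation per particle is therefore identical across the series, and half the cholesterol delivers half the oxidized LDL. The ordinary procedure is correct.

1. Mix the stock gently so that each withdrawal is representative.
2. Dispense 40, 20, 10 and 5 microliters into replicate wells containing equal amounts of medium.
3. Add 0, 20, 30 and 35 microliters of the stock's buffer, respectively, so that buffer content and final volume match.
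4. Give the zero-dose wells 40 microliters of buffer alone.
5. Calculate each final concentration as stock cholesterol concentration × stock volume added ÷ final well volume.
6. Incubate all wells for the same period, collect the medium, and measure the chemokine.

Relative to the highest dose, the wells receive one, one-half, one-quarter and one-eighth as much cholesterol, and those same fractions describe the oxidized LDL delivered. A separate oxidation assay for each dose would add nothing to these ratios, because the shared oxidation factor cancels whenever one dose is divided by another.

Record the identity of the preparation with the results, and state on the axis that the dose is oxidized LDL expressed as cholesterol. Then plot chemokine release against the calculated concentrations and read the graph as a normal dose-response curve.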